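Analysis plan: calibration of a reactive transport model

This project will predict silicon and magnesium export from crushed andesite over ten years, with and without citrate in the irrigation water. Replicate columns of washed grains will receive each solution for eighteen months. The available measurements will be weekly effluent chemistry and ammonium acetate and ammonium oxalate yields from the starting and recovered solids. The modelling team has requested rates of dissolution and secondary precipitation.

We will not fit precipitation rates to final minus starting yields. Washed, freshly crushed rock can lose more extractability during leaching than new phases add, which would make the fitted rate negative.

Both yields will be reported as operationally defined pools. The citrate effect will be the mean final pool in treated columns minus that in citrate-free columns leached equally long, and will be interpreted as relative. Cumulative effluent export less inputs will separately set a minimum for release. Precipitation will remain unresolved in the forecast unless extract ratios and surface examination independently support it.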